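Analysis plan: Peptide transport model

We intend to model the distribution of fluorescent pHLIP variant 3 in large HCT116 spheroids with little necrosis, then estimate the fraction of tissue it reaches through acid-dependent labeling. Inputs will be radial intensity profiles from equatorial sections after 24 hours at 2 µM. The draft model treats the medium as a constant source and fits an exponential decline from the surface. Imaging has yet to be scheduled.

The exponential will be replaced because it cannot describe this profile. Signal is moderate over the outer 50 µm, dips at 50-100 µm, and becomes much brighter in the core. The rim is nonspecific, so assigning it to acid-dependent labeling would also overstate the fraction we want.

Separate, matched spheroids will receive 2 µM non-inserting K-pHLIP for 24 hours. This control labels the rim about equally and leaves the core unlabeled. Both groups will be imaged as 5 µm equatorial sections at constant gain and exposure.

We will fit I(d) = background + rim(d) + core(d), where d is depth. The control will constrain the shape of the rim term, and the core term will be free to rise inward. Accumulation of retained peptide might outweigh limited penetration, but this is undemonstrated, so the terms will remain descriptive.

Only depths labeled by pHLIP and not by K-pHLIP will count as acidic. For a central zone of radius r in a roughly spherical spheroid of radius R, we will report the volume fraction as (r/R)³.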